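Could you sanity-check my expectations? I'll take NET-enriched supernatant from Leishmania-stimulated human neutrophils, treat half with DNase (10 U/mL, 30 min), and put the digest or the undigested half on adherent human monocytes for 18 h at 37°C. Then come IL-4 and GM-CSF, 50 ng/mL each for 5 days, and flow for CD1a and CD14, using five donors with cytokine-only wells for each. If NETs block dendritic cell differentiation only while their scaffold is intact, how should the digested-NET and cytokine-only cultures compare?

DNase cuts the DNA backbone that holds a NET together, leaving short fragments and releasing the histones, elastase and other proteins. The digest therefore contains the same material without the scaffold, plus the enzyme.

Could that carried-over enzyme shift differentiation by itself? DNase I acts on extracellular DNA and has no real access to the chromatin of living monocytes. Your 10 U/mL is a modest dose, within the range routinely used to stop live cells clumping, and monocytes normally encounter DNase in plasma. It has no evident way to interfere with five days of strong IL-4 and GM-CSF signalling, so I wouldn't expect it to move these markers appreciably.

If the block needs an intact scaffold, the digested-NET cultures should look essentially like the cytokine-only ones, with most cells gaining CD1a and losing CD14. The undigested NETs should be the odd condition out, giving fewer CD1a-positive cells and more retained CD14. Compare within each donor, since baseline CD1a varies considerably between people.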